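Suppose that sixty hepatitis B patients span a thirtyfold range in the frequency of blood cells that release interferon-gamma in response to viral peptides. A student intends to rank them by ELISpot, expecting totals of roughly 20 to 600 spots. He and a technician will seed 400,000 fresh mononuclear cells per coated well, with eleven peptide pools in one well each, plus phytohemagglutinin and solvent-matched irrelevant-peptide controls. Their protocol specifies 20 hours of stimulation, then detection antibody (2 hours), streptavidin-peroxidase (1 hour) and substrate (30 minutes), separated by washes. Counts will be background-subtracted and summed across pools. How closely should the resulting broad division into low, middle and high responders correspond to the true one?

Let's put the scale on the board first. If we divide 20 to 600 spots into three equal steps on a logarithmic axis, the boundaries fall near 60 and 190, and each band is about threefold wide. Any error has to be judged against that width.

We might worry that pipetting, washing and development differ between days or between the student and the technician. As a rough estimate, those differences could move counts by 20 to 30 percent. That turns 100 spots into 70 or 130, still a middle response. We would need nearly a twofold shift to move someone out from the centre of a band, and more than threefold to turn a low responder into a high one. With a shared protocol and fixed timings, that is unlikely, especially since modest changes in development affect spot darkness more than spot number.

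Next we have background, because subtracting one control value from eleven wells multiplies its error by eleven. If a single control well averages one or two spots, counting noise gives us roughly 10 to 20 spots of uncertainty in the total. That blurs the order of the weakest patients and can carry some across the lower boundary, but it cannot make 30 look like 300. A patient with much higher background would be evident from the irrelevant-peptide control, while phytohemagglutinin would flag cells that had failed to respond at all.

We should therefore expect the broad division to correspond closely to the true one. Most patients will land in the right group, with errors mainly among those near a boundary, particularly between low and middle, and almost no exchanges between low and high. The exact order of close neighbours will be less reliable, but the plan is adequate for the grouping he wants.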